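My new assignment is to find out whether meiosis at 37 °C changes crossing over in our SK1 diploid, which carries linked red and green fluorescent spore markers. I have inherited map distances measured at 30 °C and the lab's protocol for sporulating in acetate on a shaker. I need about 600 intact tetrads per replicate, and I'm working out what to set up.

I'll sporulate on acetate agar, with fresh 30 °C controls on agar too. At 37 °C, I can expect most SK1 cells to sporulate on plates but very few in liquid. Dropping the temperature or giving a brief heat pulse would change my question, and reusing the old controls would confound temperature with method.

For each of three colonies, I need an overnight 5 mL YPD culture at 30 °C, gently pelleted and taken up in 450 µL sterile water. Each plate gets 150 µL and contains 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. I'll allow ten days, since I couldn't trust an earlier harvest without a time course.

Then I'll scrape cells into water, leave the asci undigested and score within three days. Heat can increase incomplete asci, so my screening target is 600 divided by the four-spored fraction of all cells. I must also check that each colour segregates 2:2, because lost fluorescence could pass for a crossover.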